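To measure how well engineered lactobacilli catch non-infectious virus particles, you need a blank. Particles lacking the targeted surface protein seem ideal. But they can be stickier than the real ones, probably because their other glycoproteins attach to the bacteria, and subtracting them understates capture. A blank can generate the signal you came to measure. Now take a case from microscopy.

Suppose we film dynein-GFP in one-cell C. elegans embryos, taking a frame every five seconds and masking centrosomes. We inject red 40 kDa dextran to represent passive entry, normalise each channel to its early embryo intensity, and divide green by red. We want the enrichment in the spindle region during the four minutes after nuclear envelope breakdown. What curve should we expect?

Once again, we've appointed something to represent background without asking what it does by itself, and any signal of its own will be charged against ours. Dynein corresponds to the real particles, dextran to the blank, and division to subtraction. As it happens, dextran concentrates in this region after breakdown. Expect a flattened curve, perhaps so near one that you'd deny dynein any enrichment.

With the bacteria, a competing sugar lowers the background. Here the mechanism is unknown, so we replace the tracer. Choose chemistry before size: different dextran sizes accumulate almost together, while polyethylene glycol, or PEG, doesn't accumulate. That rests on little evidence, so test it. Inject nonreactive red PEG, initially 20–40 kDa, wait at least three hours, and use it as the divisor only if its spindle signal levels off near that of the cytoplasm.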